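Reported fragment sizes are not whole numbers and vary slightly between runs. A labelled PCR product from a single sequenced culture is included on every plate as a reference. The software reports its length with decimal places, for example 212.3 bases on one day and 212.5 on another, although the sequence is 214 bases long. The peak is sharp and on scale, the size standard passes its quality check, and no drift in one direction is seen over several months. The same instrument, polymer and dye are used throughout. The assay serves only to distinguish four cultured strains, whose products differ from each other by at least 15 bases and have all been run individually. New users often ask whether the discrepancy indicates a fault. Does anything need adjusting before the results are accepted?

No, nothing needs adjusting, and the results can be accepted.

The software calculates length by comparing migration with the size standard, and that interpolation produces decimals. Base composition and the dye also affect mobility, so a consistent difference of a base or two from the sequenced length is normal. A shift of 0.2 bases between runs is ordinary variation and is tiny beside the 15 bases separating your strains.

Identify each strain by its observed size from the individual runs, using a window of about 2 bases either side, and keep the reference on every plate. For new users, a line in the protocol should settle it: "The 214 base reference normally reads about 212.4 on this instrument, because sizes are estimated from mobility."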